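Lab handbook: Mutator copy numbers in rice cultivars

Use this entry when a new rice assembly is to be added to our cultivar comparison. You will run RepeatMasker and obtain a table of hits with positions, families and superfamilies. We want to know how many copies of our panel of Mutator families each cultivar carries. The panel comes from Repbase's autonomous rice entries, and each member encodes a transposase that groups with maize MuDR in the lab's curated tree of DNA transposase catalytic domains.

Counting by label goes wrong when the library entry lacks evidence for its superfamily. Repbase's supposedly autonomous zebrafish Mutator entries, for example, do not match Mutator transposases, so their hits cannot be reported as confirmed copies. Every family in our panel already has a catalytic domain that places it in Mutator. Count these families directly by their labels.

1. Record the assembly, library and RepeatMasker versions. Cultivars can be compared fairly only if they are annotated in the same way.

2. Run RepeatMasker with the lab's full rice library, which includes the panel, using the same settings as for the other cultivars. The other entries allow unrelated repeats to find their own best match.

3. Select the hits assigned to panel families. RepeatMasker passes each entry's classification to its hits, and for these entries the classification is supported. No further protein search is needed.

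4. Resolve overlapping hits and join fragments belonging to one insertion. A deletion or nested element can split a copy into several rows, which would otherwise be counted separately.

5. Apply the usual score and length cutoffs to every cultivar. Keep qualifying copies even if they have lost their coding region, because their assignment rests on the match to a verified family.

6. Count the joined copies in each family and total the bases they cover, counting each base once. The two measures together distinguish many short remnants from a few long elements.

7. Sum the family counts and enter the result in the cultivar table as the Mutator copy number for the panel, with the family breakdown beside it.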